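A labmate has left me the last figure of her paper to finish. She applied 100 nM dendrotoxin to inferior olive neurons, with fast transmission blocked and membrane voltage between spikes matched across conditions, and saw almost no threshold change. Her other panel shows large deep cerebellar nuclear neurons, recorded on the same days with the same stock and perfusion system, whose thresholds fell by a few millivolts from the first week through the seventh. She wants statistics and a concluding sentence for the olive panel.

I would hesitate over a negative dendrotoxin result if it came from aging stock with nothing to show that it worked. Frozen aliquots can weaken, which is why people use a rough, lightly evidenced four-week limit. Here, though, the nuclear neurons kept responding through week seven under the same delivery conditions. The toxin was active when the olive cells were recorded, so I have no reason to discard late recordings or request repeats. Her voltage matching already deals with masking by depolarization.

I can analyze this normally. For each cell and condition, I will average 50 or more spikes aligned at the peak and locate threshold at 10 V/s. The panel will show connected before-and-after points, along with the mean paired change and its 95 percent confidence interval.

Since a real shift may be only 1.5 to 4 mV, I will treat a 1.5 mV fall as meaningful. If the interval excludes that, I will write that dendrotoxin-sensitive channels have little influence on somatic threshold in these cells. If it is wider, I will state how large an effect remains possible.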